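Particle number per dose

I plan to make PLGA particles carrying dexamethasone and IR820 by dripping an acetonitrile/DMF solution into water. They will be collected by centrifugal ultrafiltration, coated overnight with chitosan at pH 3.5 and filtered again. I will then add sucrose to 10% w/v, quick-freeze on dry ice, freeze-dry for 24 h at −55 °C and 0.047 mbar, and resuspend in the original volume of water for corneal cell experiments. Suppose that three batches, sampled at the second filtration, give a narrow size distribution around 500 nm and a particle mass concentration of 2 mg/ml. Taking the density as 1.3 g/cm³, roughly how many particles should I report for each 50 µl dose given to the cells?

Report roughly 1 × 10⁹ particles per 50 µl dose, as an estimate calculated from mass and size.

A sphere 500 nm across has a radius of 2.5 × 10⁻⁵ cm and a volume of about 6.5 × 10⁻¹⁴ cm³. At 1.3 g/cm³, it weighs about 8.5 × 10⁻¹⁴ g. A 50 µl dose at 2 mg/ml contains 100 µg of particles, and dividing this by the mass of one particle gives about 1.2 × 10⁹. The corresponding concentration is about 2.4 × 10¹⁰ particles per ml.

The size and concentration were measured before freeze-drying, so it is reasonable to ask whether they still describe what the cells receive. To change the count substantially, a large share of the particles would have to fuse or form clumps that do not redisperse. That can readily happen when PLGA particles are dried without protection, but you have 100 mg/ml sucrose against 2 mg/ml of particles, a fiftyfold excess by mass. Sucrose at this level forms a glass that keeps the particles apart and protects their surfaces, and quick freezing limits the time available for them to cluster. The chitosan coat also supplies a positive charge that helps them redisperse in water. Since the particles do not leave the vial during drying and you restore the original volume, the mass per dose is preserved as well. The earlier measurements are therefore a sound basis for the calculation.

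Number varies with the inverse cube of diameter, so a 10% difference in size shifts the result by roughly 30%, and further digits would not be meaningful. A suitable statement for your methods is: "Each 50 µl dose contained 100 µg of particles, corresponding to approximately 1.2 × 10⁹ particles, calculated for 500 nm spheres with a density of 1.3 g/cm³."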